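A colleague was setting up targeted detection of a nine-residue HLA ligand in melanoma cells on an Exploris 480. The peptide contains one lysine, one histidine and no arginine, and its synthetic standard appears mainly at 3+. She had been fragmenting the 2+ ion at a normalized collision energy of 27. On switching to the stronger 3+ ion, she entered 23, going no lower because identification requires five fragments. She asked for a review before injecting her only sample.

Taking a few units off for a higher charge is customary, but here it probably stops well short. Three charges exceed this peptide's two basic residues (Arg, Lys and His), and the spare proton likely makes cleavage easy. The optimum can lie in the mid-teens, roughly ten below the 2+ setting, although that gap varies. Needing five fragments is no reason to stay higher, since several can already be abundant there. She should infuse the standard, sweep from 4 to 42 in twos, and choose the energy where the fifth strongest fragment of three or more residues is most intense.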